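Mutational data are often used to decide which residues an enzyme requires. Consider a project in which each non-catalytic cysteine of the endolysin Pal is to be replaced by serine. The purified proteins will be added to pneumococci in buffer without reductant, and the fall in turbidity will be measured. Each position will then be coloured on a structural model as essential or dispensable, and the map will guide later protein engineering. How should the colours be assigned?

A residue can be called essential only if the assay gives the mutant time to act. Under these conditions, cysteine-to-serine mutants of Pal produce sigmoidal curves, with an hour or more of little change followed by rapid clearing. At least one achieves about the same killing as wild type by three hours. Because wild type starts without a detectable lag at the same dose, a run timed to suit it can end while such a mutant still looks inert. The map would then mark a replaceable residue as essential. A map based only on the final reading makes the opposite mistake, showing a residue as unimportant when its replacement greatly delays lysis.

The remedy is to base the map on whole curves. Begin with equal enzyme concentrations in a common buffer, since the lag depends on both. Suitable conditions for strain R6 are 5 μg/ml enzyme in phosphate buffer at pH 6.8 and 37°C. Monitor enzyme-free cells for the same period, because their turbidity also declines. Above all, continue past the lag and through the drop, for which three hours works with these mutants.

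Correct each curve for the decay of the control, and consult the raw data as well, since corrected final values can be distorted. Then fit the completed curves to the Boltzmann equation:

T(t) = Tend + (Tstart − Tend)/(1 + exp((t − h)/k))

Here T is turbidity, h is the time at which the drop is half complete, and k describes its spread. The maximal rate equals (Tstart − Tend)/(4k). Extending the steepest tangent back to the starting level gives the lag, h − 2k. Any claim about killing requires viable counts against time-matched controls.

Not every weak mutant is known to catch up, so a curve may remain flat. Annotate that position as giving no lysis at the tested dose within the recorded time. For all the others, replace the two-colour scheme with two maps, one coloured by lag and the other by maximal rate.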